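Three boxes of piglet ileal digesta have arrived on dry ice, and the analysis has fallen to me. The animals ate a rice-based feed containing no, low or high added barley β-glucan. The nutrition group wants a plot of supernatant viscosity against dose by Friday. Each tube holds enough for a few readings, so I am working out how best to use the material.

Ordinarily I would keep everything chilled until reading, but freezing and thawing could flatten a real β-glucan dose response completely. So I will measure each supernatant twice at identical temperature and shear rate, once as thawed and once after 10 minutes sealed at 80°C, followed by mixing and cooling. The zero-dose tubes also thicken with heat, so they get heated too and supply the baseline I subtract. Both curves go on the plot. I cannot assume the heated curve matches the gut without checking it against fresh digesta.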